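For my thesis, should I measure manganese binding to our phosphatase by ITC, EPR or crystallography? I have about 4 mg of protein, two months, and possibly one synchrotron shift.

I would use ITC, assuming you want to know how tightly manganese binds and how many ions bind. It can give you both within a week or two, without making your thesis depend on crystals or uncertain beamtime.

In a small-volume instrument, start with about 300 µL of 40 to 50 µM protein and 0.5 to 1 mM MnCl2 in the syringe, using the higher concentration if you expect two sites. Try 19 injections of 2 µL at 25 °C. For a 40 kDa protein, each run costs about 0.6 mg, so a pilot and three repeats leave some for losses and follow-up.

The step that matters most is starting with metal-free protein. Treat a small portion with 1 to 5 mM EDTA, dialyse thoroughly, and check that manganese restores activity before committing the rest. Leftover EDTA looks just like a tight binding site. Use Chelex-treated 20 mM HEPES with 150 mM NaCl at pH 7 to 7.5, avoiding phosphate and DTT. Make the titrant fresh in the final dialysate and run a blank into buffer.

EPR is better if the pilot gives very little heat and you have a local spectroscopist. At room temperature, the six-line signal measures free Mn(II), so you can build a binding curve from samples of around 20 to 50 µL. If binding is too weak or the apoprotein won't tolerate these concentrations, measure activity against manganese concentration instead. That takes only micrograms and is worth doing anyway, although it gives an apparent activation constant rather than a true Kd.

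Crystallography comes first only if your question is where the metal binds and you already have crystallization conditions. In that case, set aside 1 mg now, soak or co-crystallize with 2 to 5 mM MnCl2, and collect at about 6.60 and 6.50 keV to detect manganese by the change in its anomalous peak. Stray zinc can share even a site that fills only with MnCl2, so on the same crystal also collect at 9.70 and 9.60 keV, and across the edge of any other metal in its fluorescence spectrum.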